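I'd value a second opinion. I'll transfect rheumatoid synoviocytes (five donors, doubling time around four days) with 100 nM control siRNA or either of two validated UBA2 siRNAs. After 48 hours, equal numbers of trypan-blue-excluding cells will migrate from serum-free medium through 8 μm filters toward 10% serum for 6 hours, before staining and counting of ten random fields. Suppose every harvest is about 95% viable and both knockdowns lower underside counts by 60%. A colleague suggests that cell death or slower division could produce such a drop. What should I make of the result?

You should read this as reduced migration after UBA2 knockdown. Neither cell death nor slower division comes close to explaining a 60% drop in this design.

Any effect on growth or survival during the first 48 hours is removed from the comparison when you load equal numbers of live cells, so only the six hours on the filter count. With a four-day doubling time, control cells would increase by roughly 4% in that period. Even if knockdown stopped division completely, it would lower the count by only about that much.

For death to account for the result, around 60% of the knockdown cells would have to die or become too damaged to move within those same six hours. Trypan blue does miss early apoptosis, but cultures heading for a loss on that scale would be very unlikely to match the controls at 95% viability in every harvest. Synoviocytes also generally tolerate a few hours without serum well, so there is little reason to expect a sudden collapse in the chamber.

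Two separate siRNAs giving the same drop make a sequence-specific off-target effect unlikely, the control shares the transfection and siRNA dose, and five donors provide biological replication. Compare the conditions within each donor, averaging the ten fields per filter, and report that UBA2 knockdown reduces migration of rheumatoid synoviocytes toward serum by about 60%.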